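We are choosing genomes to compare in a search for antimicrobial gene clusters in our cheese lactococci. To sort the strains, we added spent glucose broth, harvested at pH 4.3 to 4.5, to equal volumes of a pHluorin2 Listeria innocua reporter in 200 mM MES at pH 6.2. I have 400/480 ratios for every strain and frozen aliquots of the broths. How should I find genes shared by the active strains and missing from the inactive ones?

First make sure the two groups are real. Spent broth this acidic and rich in lactate can flatten the reporter's two excitation peaks even in your buffer. The ratio then says nothing reliable about membranes. A producer could land in your inactive group, and your comparison would discard the very cluster you want. Two wavelengths cannot show whether the trough between the peaks survived, so measure again.

1. Thaw the aliquots and titrate them to pH 6.2 with NaOH.
2. Incubate them 1:1 with reporter for 30 minutes, alongside sterile medium, 10 µg/mL nisin, and neutralized broths from a known producer and non-producer.
3. Record emission at 520 nm, exciting at 400, 440 and 480 nm.
4. Require F440 to be below the average of F400 and F480. Leave any failing strain unclassified until you have checked the pH and retested.
5. With R = F400/F480, calculate percent intact as 100 × (R − Rnisin)/(Rmedium − Rnisin). Label strains active at 50% or less, and confirm them with fresh broth at pH 6.2.

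Then rank clusters by their enrichment among confirmed strains. Allow exceptions, because a negative strain may carry a cluster that it does not express in this medium.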